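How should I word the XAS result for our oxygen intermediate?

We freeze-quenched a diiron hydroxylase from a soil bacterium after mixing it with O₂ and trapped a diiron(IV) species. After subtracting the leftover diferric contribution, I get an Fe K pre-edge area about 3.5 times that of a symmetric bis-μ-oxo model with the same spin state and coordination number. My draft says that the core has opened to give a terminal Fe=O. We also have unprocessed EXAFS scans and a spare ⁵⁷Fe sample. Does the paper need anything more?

Your reference is symmetric, and matching its spin and coordination number does not control for that. Short, uneven Fe–O bonds promote 3d–4p mixing even when they are bridges. Distortion can roughly quadruple a closed core's calculated area, so your factor of 3.5 shows only that at least one iron is far from centrosymmetric.

Process the EXAFS first. Closed cores should have Fe–Fe distances near 2.8–3.0 Å, and open ones about 3.2 Å or more. Then run Mössbauer on the spare sample.

Build symmetric closed, distorted closed and open models in the protein, varying terminal protonation and hydrogen bonding. Simulate each with its two calculated isomer shifts and your measured quadrupole splitting. One narrow doublet counts against the distorted closed core, whereas two doublets can come from either topology. Check pre-edge shape and energy too.

Keep your conclusion if a long distance and similar irons accompany that intensity. The fourfold figure has a narrow computational basis, so recalculate the ranges for your own ligands and spin state.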